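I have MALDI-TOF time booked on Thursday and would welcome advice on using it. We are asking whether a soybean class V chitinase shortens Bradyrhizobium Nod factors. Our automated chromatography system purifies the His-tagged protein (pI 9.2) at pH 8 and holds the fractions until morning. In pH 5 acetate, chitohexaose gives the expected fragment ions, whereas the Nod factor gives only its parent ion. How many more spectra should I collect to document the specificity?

Spend Thursday on new reactions. Further spectra would only describe the same digest, and your workflow can leave a chitinase working on oligomers yet apparently inert towards Nod factors.

On Wednesday, run the purification cold with every buffer at pH 7.5. Use 50 mM sodium phosphate and 300 mM NaCl, with imidazole at 10 mM for lysis, 20 mM for washing and 600 mM for elution. Be at the collector when the peak emerges. Mix it 1:1 with glycerol at once, then lower the pH to 7.0 with 500 mM sodium acetate, pH 4.0. Work out that addition beforehand on protein-free buffer.

Estimate the concentration against BSA on a gel and go directly to the assay, where extensive dilution makes dialysis needless. Combine 0.25 µg/mL enzyme with 60 µM substrate in 25 mM potassium phosphate, pH 7.0, plus 0.5% DMSO and 10 µg/mL BSA. Allow 12 hours at 37 °C, extract into n-butanol, and seek acylated fragment ions absent from an empty-vector digest.

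Keep these changes together, as any could be the essential one. They are not a proven optimum, so also test that batch at pH 5 and 6.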